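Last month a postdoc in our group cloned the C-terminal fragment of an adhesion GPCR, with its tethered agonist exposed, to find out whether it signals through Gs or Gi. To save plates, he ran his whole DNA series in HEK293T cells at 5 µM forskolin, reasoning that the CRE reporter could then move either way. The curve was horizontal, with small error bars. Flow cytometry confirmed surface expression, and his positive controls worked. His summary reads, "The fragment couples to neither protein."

The summary goes beyond the data. The reporter registers stimulation minus inhibition, and a fragment that engages both proteins drives both harder as its dose increases. At intermediate forskolin the curve can stay horizontal despite ample room to move. His controls cannot exclude that, so the summary should read "no net change at 5 µM" while he does the following.

He should first measure a forskolin dose-response in each line he uses, since the same concentration can set quite different backgrounds.

The key experiment is the DNA series at zero, submaximal and high forskolin, with 0, 5 and 50 µM as opening choices. Fold response is fragment luminescence over empty-vector luminescence for the same line, total DNA and treatment. A quiet cyclase makes Gs easier to see, and a strongly driven one makes Gi easier, so a change of direction suggests both. Such reversal has limited evidence behind it, which is one reason to isolate each pathway too.

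To remove Gi/o input, he should apply pertussis toxin at submaximal forskolin. A curve that shifts upward implicates Gi/o, and one that climbs with dose above treated vector implicates Gs. Gz escapes this block.

To remove Gs input, he should run Gαs/olf knockout cells beside their parent line. Vanishing stimulation supports Gs, and new suppression supports Gi. The knockout may lose most of its forskolin response. If so, he can restore it with C-terminally truncated Gαs, which supports cyclase without coupling to receptors.

Known constitutive Gs and Gi receptors must verify both manipulations. He should confirm coupling with a G-protein dissociation BRET sensor, where activation lowers the acceptor/donor ratio. He should also test whether deleting the first three tethered-agonist residues abolishes activity at comparable surface expression, including with Gi blocked.

If nothing moves and the controls hold, he may report no detectable constitutive Gs or Gi activity. Gq, G12/13, ligand responses and native coupling would remain open questions.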